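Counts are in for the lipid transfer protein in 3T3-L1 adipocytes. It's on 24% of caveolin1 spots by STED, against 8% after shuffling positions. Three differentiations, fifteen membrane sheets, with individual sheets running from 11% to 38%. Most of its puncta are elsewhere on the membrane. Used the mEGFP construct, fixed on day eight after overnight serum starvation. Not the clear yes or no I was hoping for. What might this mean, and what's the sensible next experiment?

The protein may occupy a subset of caveolae or visit them transiently, but it could also sit on neighboring clathrin structures. These often adjoin caveolae closely enough to overlap by STED, and shuffling destroys that adjacency, so either could give threefold over chance.

Having most puncta elsewhere fits clathrin, but also a protein working at several membrane contact sites. Incomplete labeling could make 24% an underestimate. The spread between sheets is unremarkable, provided each differentiation beats its own shuffled value.

Adipocyte caveolae also cluster into rosettes, so first repeat the null by shifting one channel 300 to 500 nm within the sheet boundary, though this won't exclude clathrin. Also plot enrichment against mEGFP brightness, since association confined to bright sheets would suggest overexpression.

If it holds, I'd next stain the endogenous protein, cavin1 (which marks assembled caveolae more specifically) and clathrin in the same sheets. Keep the day eight conditions and use three differentiations, about ten sheets each. Without a good antibody, use a knock-in tag or your lowest detectable expression.

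Score individual caveolae near and far from clathrin, starting 100 to 150 nm from its edge and varying this unvalidated cutoff. Enrichment that persists away from clathrin and exceeds a parallel clathrin-associated reference, such as dynamin2, would justify saying that a pool associates with caveolae. Overlap only beside clathrin is unproven and needs correlative EM.

Add fed coverslips alongside, because overnight starvation could be setting the size of that pool. Live TIRF with tagged cavin1 would then distinguish brief visits from stable residence.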